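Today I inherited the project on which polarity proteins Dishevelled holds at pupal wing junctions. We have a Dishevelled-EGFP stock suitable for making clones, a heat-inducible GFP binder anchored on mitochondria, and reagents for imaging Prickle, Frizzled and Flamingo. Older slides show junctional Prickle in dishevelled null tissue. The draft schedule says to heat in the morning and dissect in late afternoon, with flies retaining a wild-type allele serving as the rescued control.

My first concern is that the rescued control may not be rescued. Stripping out the tagged pool can upset complexes while wild-type protein is still present. The old slides cannot predict the outcome either. Perhaps null tissue adapts, or perhaps capture drags untagged molecules along, but neither explanation is established.

The biggest change is to the schedule. Released Prickle can be back on membranes in an hour, so I will dissect straight out of the heat shock and hourly thereafter. I will use 38°C for 90 to 120 minutes, since longer heating is lethal and RNAi is too slow. Any leaky line goes at 18°C. My controls will be heat alone, binder with no target, and no induction. Membrane association and asymmetry get separate scores, because the first can return without the second.

Position comes next. Cells distal to a clone can release Prickle without containing any fusion. I will therefore step outward one cell at a time on each side, reading cytoplasmic intensity in the same small circle and avoiding membranes. Each wing gives one averaged profile per side, and only its flat baseline region counts as unaffected.

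The wild-type allele becomes an experimental variable. I will test the fusion with zero, one and two endogenous copies, as dominance is documented only for one copy in this tissue and two might buffer it. I also want staining to show where untagged Dishevelled goes, which a western cannot tell me.

A partner could stay put yet become less stable, so I will photobleach tagged Frizzled and Flamingo too. Multiplying prebleach intensity by (1 − normalized recovery plateau) gives the stable amount.

Finally, I will confirm the result with protease-cleavable Dishevelled on its own time course. Before calling any release specific, I need to see unchanged total partner levels, normal E-cadherin and an intact cytoskeleton.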